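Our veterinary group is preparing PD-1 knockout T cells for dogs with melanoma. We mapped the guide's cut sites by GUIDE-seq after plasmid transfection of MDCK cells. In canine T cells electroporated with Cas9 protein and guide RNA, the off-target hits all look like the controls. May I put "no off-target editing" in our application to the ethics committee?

You can say only that those particular loci lacked detectable indels. MDCK screening, even with sustained plasmid expression, may miss the very sites that Cas9 protein edits in T cells.

Scan the dog genome for sequences within three mismatches of the guide's 19 PAM-adjacent bases. Keep them all, whatever MDCK showed, and deep-sequence them together with your existing hits in T cells prepared exactly as for treatment. Use each dog's untreated cells for background. The precedent is slim and comes from human cells, so report your own panel's findings and detection limit.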